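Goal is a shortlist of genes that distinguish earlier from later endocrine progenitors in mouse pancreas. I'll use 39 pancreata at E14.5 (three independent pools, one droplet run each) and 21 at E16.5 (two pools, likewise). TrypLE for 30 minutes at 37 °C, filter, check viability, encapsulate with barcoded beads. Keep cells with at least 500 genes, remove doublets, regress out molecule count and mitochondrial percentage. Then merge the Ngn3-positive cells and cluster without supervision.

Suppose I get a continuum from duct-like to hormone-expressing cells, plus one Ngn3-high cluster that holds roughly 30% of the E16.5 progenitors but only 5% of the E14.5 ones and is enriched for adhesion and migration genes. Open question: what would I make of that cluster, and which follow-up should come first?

Droplet runs differ in capture efficiency and ambient RNA, and each run here contains one age, so batch could in principle look like development. Such effects act across a run, though, and would tend to split the whole continuum by age. Here the ages share a continuum, and the cluster contains cells from both. A sixfold shift in one Ngn3-high state with a coherent programme is a poor fit for run noise, and the five independent pools let me report its frequency per replicate. Dissociation is identical throughout.

I would read the cluster as a progenitor state present at both ages but much commoner at E16.5. High Ngn3 with adhesion and migration genes fits cells preparing to leave the duct epithelium, although expression alone doesn't establish movement or fate.

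For the shortlist, sum counts by pool and rank cluster markers by effect size and consistency. The first follow-up is in situ hybridisation or immunostaining for the best few, with Ngn3 and E-cadherin, at both ages, to count these cells and locate them relative to the ducts.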